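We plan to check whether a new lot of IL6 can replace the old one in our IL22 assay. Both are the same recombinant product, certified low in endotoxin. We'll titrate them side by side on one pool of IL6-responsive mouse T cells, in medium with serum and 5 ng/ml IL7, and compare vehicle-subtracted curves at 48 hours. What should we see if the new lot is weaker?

Endotoxin is the usual fear with a change of lot, but your certificates cover it.

I also notice a second cytokine under the one being tested. A background factor can heighten a response in a way that blank subtraction misses, and IL7 can do so for IL6-induced IL22, at least in one mouse line. To measure IL6 acting alone, you would wash IL7 out, test with and without it, and count viable cells.

Here, though, you're comparing a protein with itself. Equal amounts of active IL6 get equal help from IL7, whichever vial they come from. Synergy might move both curves, but it can't change the ratio of doses giving the same response.

A weaker lot should give a curve shifted to the right, needing twice the dose if it's half as active. Leave the IL7 in and run the comparison as planned.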